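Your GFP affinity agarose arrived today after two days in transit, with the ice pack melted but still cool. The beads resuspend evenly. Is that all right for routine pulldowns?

Yes, that should be fine for routine pulldowns. GFP affinity agarose generally tolerates a couple of days at cool or even room temperature, and the ice pack is there as a precaution. The things that damage it are freezing, drying out and prolonged heat, and a cool package with evenly resuspending beads suggests none of those. Store the tube upright at 4 °C and use it as normal, with no special testing needed.

For your first run, these are typical starting conditions, though the datasheet takes priority where it differs:

- Spin the tube briefly to recover beads caught in the cap during shipping, then resuspend by gentle inversion and pipette with a wide-bore or cut tip.
- Use about 25 µl of slurry per pulldown, equilibrated in cold buffer, with roughly 0.5 to 1 mg of cleared lysate containing fresh protease inhibitors.
- Rotate for an hour at 4 °C, then wash three times, pelleting at about 2,500 g for two minutes.
- Elute in 2x SDS sample buffer for five minutes at 95 °C.

Keep a little input and unbound lysate to run beside the eluate, as depletion of your GFP fusion is the easiest way to see whether you are using enough beads.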